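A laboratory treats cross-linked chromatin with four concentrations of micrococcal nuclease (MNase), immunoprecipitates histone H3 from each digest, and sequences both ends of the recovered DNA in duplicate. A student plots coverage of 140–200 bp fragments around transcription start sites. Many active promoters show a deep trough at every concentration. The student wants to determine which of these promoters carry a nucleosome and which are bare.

**Question 1. The plots omit the short, histone-bound fragments of the lightest digest. Why does that matter?**

Even light digestion cuts inside fragile nucleosomes, so their DNA is already below nucleosome length and their promoters look empty. Plotting all lengths together does not help, because short fragments may be only a few percent of that library and intact nucleosomes swamp them.

**Question 2. How should the student find these particles?**

Override any filters that discard short fragments. Split each digest into fragments under 140 bp and fragments of 140–200 bp, checking that the boundary sits just below the mononucleosome peak. Pool consistent replicates within each concentration. Then, crucially, convert each class to counts per million (CPM) using that class's own total.

Call candidates from the lightest digest's short fragments, and ordinary nucleosomes from the longer class pooled across digests. Require at least five fragments per candidate. To exclude ordinary breakdown products, keep only candidates that overlap no ordinary nucleosome or have at least fourfold more short than long CPM in the lightest digest.

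**Question 3. What establishes that they are fragile?**

Their signal must fade with digestion. Regress log2(short CPM + pseudocount) on log2(MNase concentration), taking the median of sample medians as the pseudocount. Remove the slopes' GC trend by LOESS with span 0.1. Plot the scores against ascending rank, scale both axes from zero to one, and accept the low tail until the smoothed curve's slope first falls below one. Flag promoters with such a position within 200 bp upstream of the start site. They should show a short-fragment peak inside the trough, whereas short fragments from heavy digests should mirror the ordinary array.

Missing calls do not prove a promoter bare. Calculate depth as fragments × 170 / mappable genome size, aiming above 240 overall and 1.3 for light-digest short fragments.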